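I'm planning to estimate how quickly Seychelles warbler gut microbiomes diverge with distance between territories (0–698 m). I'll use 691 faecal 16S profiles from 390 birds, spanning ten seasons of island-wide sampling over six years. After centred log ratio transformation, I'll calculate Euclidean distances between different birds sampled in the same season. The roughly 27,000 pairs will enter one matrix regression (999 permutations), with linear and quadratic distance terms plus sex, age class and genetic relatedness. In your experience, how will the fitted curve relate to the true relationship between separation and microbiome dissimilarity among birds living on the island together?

My first thought is that microbiomes shift between years, so could pooling six years manufacture a distance effect? It could if distant pairs tended to come from different years while close pairs came from the same one. But every pair is drawn from a single season, and an island-wide shift in centred log ratios cancels when you subtract one bird from another. Seasons might still differ in how variable the birds are, but to tilt the curve, the more variable seasons would also need to supply more widely separated pairs. With island-wide sampling throughout, each should contribute much the same spread of distances, so that mainly adds scatter.

Relatedness, age and sex are accounted for, and the quadratic allows a bend. The pairs share birds, so precision reflects your 390 individuals more than your 27,000 comparisons, but that doesn't itself shift the curve.

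I'd expect the fit to track the true within-season relationship reasonably well, as a smoothed average across your ten seasons, best determined at the separations where pairs are plentiful.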